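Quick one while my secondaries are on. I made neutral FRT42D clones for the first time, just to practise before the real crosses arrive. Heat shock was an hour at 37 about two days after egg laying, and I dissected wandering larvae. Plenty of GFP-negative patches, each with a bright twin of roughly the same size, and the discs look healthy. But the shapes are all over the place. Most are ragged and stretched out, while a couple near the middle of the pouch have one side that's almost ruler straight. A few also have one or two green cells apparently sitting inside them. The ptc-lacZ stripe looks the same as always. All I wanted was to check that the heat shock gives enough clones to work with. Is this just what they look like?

Yes, that's just what neutral clones look like, and your heat shock is working. Plenty of clones with similarly sized twins is exactly the result you wanted.

Wild-type clones have ragged edges because their cells mix happily with their neighbours, and they stretch out because growth in the disc is oriented. The straight sides are almost certainly where clones meet a compartment boundary, which they can't cross. An edge along the sharp posterior side of your ptc-lacZ stripe is at the A/P boundary, while one roughly perpendicular to the stripe is probably at the D/V boundary.

The odd green cell inside a patch is usually a neighbour caught between lobes of a clone or between two merged clones. It can also be a nucleus from another depth, including the overlying peripodial layer, which you'll see by stepping through the z-stack.

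Keep the same heat shock and timing for the real crosses. If the mutant clones turn out small or scarce beside healthy twins, try inducing a day later so they have less time to be outcompeted. Save a few good images from today too, as they're a useful baseline for size and shape when some mutant clones come out round and smooth.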